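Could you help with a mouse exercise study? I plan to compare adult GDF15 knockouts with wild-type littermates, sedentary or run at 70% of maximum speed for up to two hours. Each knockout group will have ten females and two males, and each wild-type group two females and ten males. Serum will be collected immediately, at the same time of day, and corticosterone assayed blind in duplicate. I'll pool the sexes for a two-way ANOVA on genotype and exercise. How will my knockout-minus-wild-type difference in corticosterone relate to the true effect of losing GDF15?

Serum corticosterone reflects adrenal output driven by ACTH, together with how much hormone is held in circulation by corticosteroid-binding globulin. Both depend on sex in mice. Adult females generally have higher concentrations than males at rest and after stressors such as forced running, often by roughly one and a half to two times. An ANOVA containing only genotype and exercise assigns any sex difference to whichever factor it travels with.

Pooling balanced groups would mainly add noise and average over any sex-specific response. Here, however, your knockouts are 83% female and your wild types are 17% female. Your comparison will therefore contain the genotype effect plus about two-thirds of the female-minus-male difference.

For illustration, suppose that exercised females average 300 ng/ml and males 180 ng/ml, and that GDF15 does nothing. Your knockouts would average 280 and your wild types 200, an apparent 40% increase caused entirely by sex. If the sex gap widens with running, you could also get a false genotype-by-exercise interaction. Blinding, duplicate assays and matched sampling times cannot remove this bias.

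Your knockout-minus-wild-type difference will therefore most likely be shifted upwards from the true effect. A real increase would be exaggerated, no effect could look like an increase, and a real decrease could be hidden or reversed. That last case matters because GDF15 can activate the adrenal stress axis, making a decrease in knockouts plausible.

Use six females and six males in each of the four groups, randomise to exercise within sex and genotype, and include sex and its interactions in the model. If the animals cannot be changed, adjusting for sex can remove the bias provided the genotype effect is similar in both sexes, but the estimate will be less precise, and two mice per minority group will tell you little about whether that assumption holds.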